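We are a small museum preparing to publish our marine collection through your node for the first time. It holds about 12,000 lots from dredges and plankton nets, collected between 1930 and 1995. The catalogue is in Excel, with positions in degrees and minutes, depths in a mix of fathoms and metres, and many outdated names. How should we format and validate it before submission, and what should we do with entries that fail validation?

Format the catalogue as Darwin Core, with one row per taxon per lot, and keep the original values alongside every conversion.

1. Give each row a permanent occurrenceID, plus institutionCode, collectionCode, catalogNumber, basisOfRecord (PreservedSpecimen), occurrenceStatus (present) and samplingProtocol.
2. Convert positions to decimal degrees (degrees plus minutes/60, negative for south and west). Record the datum if known and estimate coordinateUncertaintyInMeters, allowing at least 2 km for whole minutes and more for early offshore navigation.
3. Multiply fathoms by 1.8288 and fill minimumDepthInMeters and maximumDepthInMeters, retaining verbatimDepth. For plankton, use the net's depth range.
4. Write eventDate as YYYY-MM-DD, or just the year or year and month in that order, stored as text so Excel cannot alter it.
5. Run names through WoRMS Taxon Match and put the identifier in scientificNameID. Outdated names are fine, since WoRMS links them to accepted ones.
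6. Map the stations, check with obistools or the GBIF data validator, and export as UTF-8 CSV.

Check failures against labels and cruise logs, working by station because one fix often repairs many lots. Sound dredge records can be flagged as deeper than the mapped seafloor, since positions and depth grids are approximate. How many varies by collection, so check your sample rows, investigate large or consistent offsets, and otherwise publish the logged depth with a note. Leave depths of uncertain unit blank, publish unresolved names at a reliable higher rank, and georeference missing positions from the locality with generous uncertainty. Hold back only what cannot be located or identified, and add it later.

Send us about 100 varied rows first, with a description and licence, so we can catch systematic problems early.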